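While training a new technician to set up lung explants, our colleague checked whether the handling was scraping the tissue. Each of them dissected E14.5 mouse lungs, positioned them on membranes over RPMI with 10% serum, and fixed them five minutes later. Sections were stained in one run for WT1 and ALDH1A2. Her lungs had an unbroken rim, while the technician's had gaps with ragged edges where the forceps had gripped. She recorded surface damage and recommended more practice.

Her reading is sound. Gaps in WT1 and ALDH1A2 staining are poor evidence of injury in explants grown for roughly a week at an air-liquid interface, because even carefully handled lungs can stop expressing these markers faithfully in culture. These lungs sat on their membranes for five minutes. They are effectively freshly fixed E14.5 tissue, in which both markers should outline the mesothelium.

The unbroken rim on her own specimens shows that the staining worked. Ragged interruptions at the grip sites can therefore be read in the ordinary way, as mechanical damage, and there is no reason to change markers or withhold a score.

The technician should practise holding the preparation by the trachea and transferring it in a drop of medium with a wide-bore pipette. They can then repeat the same check on coded slides, dividing the length of intact stained rim by the total perimeter examined and leaving out obvious sectioning tears. Her lungs provide a suitable benchmark for deciding when the technician's handling is gentle enough.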